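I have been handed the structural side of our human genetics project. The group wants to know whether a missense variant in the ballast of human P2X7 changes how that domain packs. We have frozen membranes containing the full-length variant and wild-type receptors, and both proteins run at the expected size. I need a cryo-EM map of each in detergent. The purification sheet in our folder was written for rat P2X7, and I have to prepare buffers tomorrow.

I should extract both proteins in 40 mM dodecyl maltoside (DDM) with about 17 mM cholesteryl hemisuccinate (CHS). For each 50 mL extraction, that means 1.02 g DDM and 517 mg CHS Tris salt, with time set aside to sonicate the stock until it dissolves.

The rat recipe uses 8 mM CHS, but the human receptor needs more sterol. If I copied it, I could get convincing extracellular and transmembrane domains with little or no cytoplasmic density. I might then conclude that the variant unfolds the ballast, when my extraction was responsible. The increase belongs at solubilization, so I can keep the usual column buffers.

I will run 3D classification on an early dataset from each sample and compare the fractions of particles with complete cytoplasmic domains. If many lack them despite intact protein on a gel, especially in the wild type, I will revisit CHS before claiming flexibility. The support for 17 mM is qualitative and the optimum is unknown, so I need that check before interpreting the variant.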